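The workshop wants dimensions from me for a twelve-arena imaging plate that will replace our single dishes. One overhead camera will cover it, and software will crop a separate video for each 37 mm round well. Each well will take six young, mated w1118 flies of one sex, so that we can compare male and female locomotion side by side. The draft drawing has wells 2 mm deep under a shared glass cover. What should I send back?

I will ask for wells 3 mm deep. Sharing a cover does not make its effect equal: going from 3 mm to 2 mm changes locomotion about half as much again in females as in males, scaled to normal variation. Fewer identity swaps are not worth that, since averaging over each well's flies largely absorbs them. Each cropped video will supply one observation. Whole-well figures can bury changes in males' central behaviour, so I will have the software export the outer 3 mm ring and the centre separately.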